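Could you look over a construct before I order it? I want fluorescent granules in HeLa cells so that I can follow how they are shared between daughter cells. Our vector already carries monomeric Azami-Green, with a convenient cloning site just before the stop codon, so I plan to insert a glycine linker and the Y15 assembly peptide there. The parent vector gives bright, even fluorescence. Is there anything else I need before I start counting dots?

Your insertion makes Y15 the very end of the protein, where it can assemble poorly. Order start, Y15, short glycine linker, protein, stop instead, keeping all fifteen residues. If you must use that cloning site, put an HA epitope between Y15 and the stop codon.

Change the cargo too. Visible puncta appear to need the cargo's own oligomerization, probably to cross-link the fibrils. Monomeric Azami-Green can cluster and still look diffuse, leaving you nothing to count, so use the tetrameric form.

Run untagged protein and a tag with a central proline substitution alongside it. Subtract untransfected-cell background from the parallel and perpendicular channels, then calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Diffuse cells with r below the controls suggest unresolved clusters, while unchanged r suggests failed assembly. Confirm by pelleting lysates.

The placement evidence is thin and comes from superfolder GFP, so compare both recommended layouts with the version ending in Y15 at matched expression before you follow any divisions.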